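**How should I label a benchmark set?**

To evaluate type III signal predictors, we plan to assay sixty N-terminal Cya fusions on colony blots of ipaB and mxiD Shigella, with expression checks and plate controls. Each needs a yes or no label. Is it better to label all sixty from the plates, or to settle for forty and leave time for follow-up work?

**Best answer**

A reference set needs both labels to be dependable. If the measurement behind it overlooks true cases, whatever correctly finds them gets marked wrong. Colony blots do overlook secreted fusions, and the reason is unknown, so you would charge the software with false positives that are really your own false negatives.

Choose forty, and retest in liquid everything without an ipaB-specific halo, whatever the software predicts. Blot exponential cultures of both strains for Cya, concentrating supernatant about 25-fold relative to pellet. Require cAMP receptor protein to stay inside and IpaD to leave ipaB.

Base each label on the share exported, compared with known secreted and non-secreted fusions, since no cutoff is validated. A clear share from ipaB alone earns a yes. Nothing, or a mere trace despite very high expression, earns a no.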